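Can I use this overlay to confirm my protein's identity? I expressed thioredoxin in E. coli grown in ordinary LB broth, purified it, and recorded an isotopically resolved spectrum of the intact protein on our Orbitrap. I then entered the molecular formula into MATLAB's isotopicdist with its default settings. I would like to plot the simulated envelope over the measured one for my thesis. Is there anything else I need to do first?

Best answer: Your plan is fine, so go ahead with the overlay.

The time to distrust isotopicdist is when you edit its abundances to describe nearly complete ¹³C/¹⁵N labeling and leave everything else alone. Limited evidence suggests that it can then misplace intact protein peaks by more than 15 ppm, and a direct centroid calculator such as emass is the better choice. Your cells grew in ordinary LB, however, so the protein has natural isotope abundances, which is what the function was designed for. You have no enrichment to fit and no reason to change tools.

Make sure your formula describes the purified molecule, including any tag, loss of the initial methionine, and two fewer hydrogens per disulfide. Put both patterns on the same axis, either neutral mass or m/z for one charge state. Scale each to a maximum of 100, then compare positions and heights across the envelope. The monoisotopic peak will be weak at this size, so do not assume that it is the first one you can see.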